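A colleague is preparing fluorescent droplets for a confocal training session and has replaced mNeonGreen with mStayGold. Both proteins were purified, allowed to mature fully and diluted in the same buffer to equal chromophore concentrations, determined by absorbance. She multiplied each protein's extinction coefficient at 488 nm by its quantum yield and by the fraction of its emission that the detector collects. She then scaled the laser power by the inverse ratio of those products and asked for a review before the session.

A hasty review would wrongly reject her calculation and insist on keeping the mNeonGreen power, borrowing a rule meant for living embryos.

That rule applies when an animal has to make the protein. In day-old zebrafish given membrane-targeted, codon-optimised mRNA, mStayGold only equals mNeonGreen at 488 nm, StayGold-E138D gives about half the signal, and mBaoJin also falls short. What they offer there is photostability. Folding, maturation and persistence all affect the amount of fluorescent protein, so power has to come from embryo brightness normalised to a co-injected reference.

Her droplets contain mature protein at matched chromophore concentrations. The number of working fluorophores is already fixed, and purified-protein constants describe exactly this material.

The calculation is approved. For each protein, S is the extinction coefficient at 488 nm times the quantum yield times the detected fraction. The new power is the old power multiplied by S(mNeonGreen)/S(mStayGold). She should stay below saturation, take the usual test image and run the session. No red reference or extra allowance is needed.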